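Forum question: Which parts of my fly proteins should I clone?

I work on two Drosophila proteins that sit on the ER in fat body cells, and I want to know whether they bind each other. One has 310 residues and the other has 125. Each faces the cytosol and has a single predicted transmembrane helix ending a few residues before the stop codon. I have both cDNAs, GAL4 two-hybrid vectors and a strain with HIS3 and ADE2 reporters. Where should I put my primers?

Best answer: Most people would amplify just the cytosolic domains, reasoning that the fusions must reach the nucleus. That can lose an interaction entirely, because the membrane-spanning end may be the binding surface or may hold the partners in position. Tail-anchored ER proteins like yours can give selective GAL4 signals while whole, so make the whole proteins your main experiment.

1. Check the topology predictions, then amplify each coding sequence through its own stop codon. Remove only a cleavable signal peptide, if there is one.
2. Clone each gene into both the bait and prey vectors, with GAL4 at the N-terminus. That gives four plasmids.
3. Order one more reverse primer per gene, placing a stop just before the helix, and make four matching deletions. Check their expression by western blot.
4. In both orientations, pair whole with whole, whole with deleted, deleted with whole, and deleted with deleted. Score all eight without histidine and, more stringently, without adenine.
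5. Run empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative of one partner. A soluble control cannot expose helices that stick indiscriminately.

Growth confined to whole pairs, with clean controls and expressed deletions, means the signal needs the anchor region. It does not prove that the helices touch, since deletion also relocates a protein. Growth of the double deletion means the cytosolic parts suffice. Growth with the unrelated protein suggests stickiness. If every plate is blank, binding is still possible, so try split-ubiquitin or fly cells.

To map a positive, shorten from the N-terminus, keep the anchor and repeat the controls, as fragments can acquire new partners. Confirm by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags on anchored and anchorless versions.

The evidence is narrow and comes mainly from plant proteins on low-copy vectors, so let your own side-by-side plates decide.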